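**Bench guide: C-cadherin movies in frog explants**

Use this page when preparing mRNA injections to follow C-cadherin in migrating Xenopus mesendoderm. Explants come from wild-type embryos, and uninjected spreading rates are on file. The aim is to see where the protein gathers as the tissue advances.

1. Delete EC2–EC4 to avoid adding adhesion. Retain the signal peptide, prodomain, EC1, EC5, transmembrane segment and adjacent charged residues.
2. Substitute mCherry for the remaining tail. Leaving the tail mimics a dominant negative, which can freeze healthy-looking cells, probably through catenin competition.
3. Verify colocalization and co-immunoprecipitation with differently tagged intact C-cadherin, because localization depends on sideways pairing.
4. Confirm that the brightest cells move like uninjected ones, including a dominant negative as a disruption control. The design comes from limited zebrafish work and needs checking in frogs.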